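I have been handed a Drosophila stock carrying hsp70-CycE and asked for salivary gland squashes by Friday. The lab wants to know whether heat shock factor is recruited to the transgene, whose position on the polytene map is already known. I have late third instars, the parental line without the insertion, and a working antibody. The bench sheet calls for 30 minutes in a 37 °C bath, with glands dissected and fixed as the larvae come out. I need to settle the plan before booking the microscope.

Cells held at 37 °C shut down most ordinary transcription while their heat shock genes run strongly, and they need time afterward to recover. Uneven recovery is the likely reason that this stock enters S phase raggedly after a standard shock. If I needed nuclei to start replicating together, I would give larvae close to pupation 30 minutes at 35 °C and dissect 70–90 minutes later.

My glands, however, are fixed as the heating ends. There is no recovery period in which the nuclei could drift apart, and I am scoring nothing that depends on Cyclin E protein acting. Heat shock factor binds its targets within minutes of warming. A full heat shock response is what I want, so 37 °C stays.

1. I will collect well-fed late third instars from both lines and keep some of each at room temperature as unshocked controls.
2. I will check the bath with a thermometer, then heat the others for 30 minutes in moist, ventilated tubes, with the animals below the waterline.
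3. I will stagger small batches so that no larva sits cooling while I dissect the rest.
4. I will fix and squash the glands at once, then apply the antibody and a DNA stain by our usual procedure.
5. I will look first at the native hsp70 puffs at 87A and 87C. If those are not bright in shocked animals, either the heating or the staining has failed.
6. I will locate the insertion band and image it with identical settings in all four groups, using several larvae from each.

A signal that appears at that band after heating, and only in the transgenic line, would support recruitment to the insertion. If the parental line also stains there, a native binding site is nearby and I will need to compare intensities. I can book the microscope and follow the sheet as written.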